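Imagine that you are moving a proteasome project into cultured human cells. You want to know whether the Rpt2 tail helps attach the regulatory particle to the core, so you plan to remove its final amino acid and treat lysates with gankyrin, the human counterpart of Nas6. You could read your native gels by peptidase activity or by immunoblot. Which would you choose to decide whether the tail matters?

Notice that only one of the three HbYX residues will be gone. Neither readout can then prove the tail dispensable. In budding yeast, that deletion can hide an Rpt2 contribution which removing the whole motif reveals. In human cells this is only a risk, and you cannot assume that gankyrin will expose a defect. So delete all three residues, keep a conditional allele in reserve, and check viability and 26S levels first. Then choose the immunoblot, because activity can understate assembly. If nothing changes, measure affinity or gating before dismissing the tail.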